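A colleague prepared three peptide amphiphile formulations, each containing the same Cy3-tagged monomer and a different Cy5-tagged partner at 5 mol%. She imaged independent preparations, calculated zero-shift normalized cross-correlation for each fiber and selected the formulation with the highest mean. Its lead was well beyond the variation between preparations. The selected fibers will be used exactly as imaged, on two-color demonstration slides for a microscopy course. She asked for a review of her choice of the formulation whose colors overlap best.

Her comparison answers her question, and she can go ahead. Dye assignment becomes a concern when tagged fibers stand in for untagged ones. Exchanging Cy3 and Cy5 can change the mean and distribution of the correlation, so a claim about how the underlying amphiphiles mix would call for imaging both assignments and ranking by label-free measurements.

Here, however, the slides will carry the very formulations she measured, with the same dyes on the same monomers at the same loading. Whatever those dyes do to assembly is part of the product. She is making no inference about an unlabeled material, and reversed conjugates would simply be additional candidate products. Circular dichroism or deuterium exchange on dye-free fibers would not help her choose among these three.

Ordinary imaging care is sufficient. The channels should be registered, bleed-through should be negligible, and background should be treated alike throughout. She should report the per-fiber spread alongside the preparation means, record the exact labeled recipe and make the slides from her highest-scoring formulation.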